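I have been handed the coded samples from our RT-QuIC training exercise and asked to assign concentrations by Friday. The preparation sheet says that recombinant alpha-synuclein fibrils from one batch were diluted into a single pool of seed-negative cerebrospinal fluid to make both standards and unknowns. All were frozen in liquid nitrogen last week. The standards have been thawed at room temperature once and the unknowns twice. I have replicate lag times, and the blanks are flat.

I would normally interpolate from the standards, which can mislead when freezing histories differ: fibrils frozen after dilution in water can seed faster, particularly when dilute. But these were diluted in cerebrospinal fluid, where a few such cycles cause no obvious change. They also share one pool, so the fluid's own effect on seeding is matched throughout.

I will therefore proceed normally. I will fit lag = a − b × log10(C) across the straight range and report C = 10^((a − lag)/b) for unknowns within it, with replicate scatter and no adjustment for the extra thaw.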